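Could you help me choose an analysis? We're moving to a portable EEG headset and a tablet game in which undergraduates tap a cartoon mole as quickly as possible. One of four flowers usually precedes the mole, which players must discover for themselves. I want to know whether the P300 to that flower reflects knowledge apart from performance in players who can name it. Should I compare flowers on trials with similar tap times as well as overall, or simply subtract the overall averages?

Pair each player's late high- and low-probability trials with tap times less than 5 ms apart, and draw equally small unmatched sets from the same players. Pairing discards data, so losing the effect means something only if those unmatched sets keep it.

The overall subtraction cannot separate knowledge from performance. In young adults who know the cue, the enhancement can become undetectable at equal response times, while a similar one separates fast from slow responses to that same cue. It probably tracks use of the cue. Labs differ in what they find, so check your own players.

Measure parieto-occipital amplitude 300–600 ms after the flower, keeping one statistical test throughout. Repeat the pairing at 10 and 15 ms, and compare matched and unmatched effects with confidence intervals. Then contrast each player's fastest and slowest thirds of predictive-flower trials.

If the unmatched effect holds, pairing clearly shrinks it, and fast taps go with larger P300s, report the group effect as tied to performance. If it survives pairing, report cue information beyond speed.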